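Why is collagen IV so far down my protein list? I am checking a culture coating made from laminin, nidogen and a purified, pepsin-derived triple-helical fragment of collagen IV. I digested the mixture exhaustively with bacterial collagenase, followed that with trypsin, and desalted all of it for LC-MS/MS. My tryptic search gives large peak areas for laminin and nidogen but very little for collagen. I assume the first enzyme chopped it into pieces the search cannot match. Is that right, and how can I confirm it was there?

Check which part of collagen IV you started with. Yours is only a helical fragment, so your reading is right: collagenase leaves pieces that a tryptic search misses.

That reasoning fails for whole digests of native basement membranes, such as those of retinal vessels. There, collagen IV remains a leading signal, probably because its NC1 domains survive collagenase and yield strong tryptic peptides. Your ingredient has no such domains.

To confirm its presence, heat-denature a fresh aliquot, digest it with trypsin alone, and allow for hydroxyproline in the search.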